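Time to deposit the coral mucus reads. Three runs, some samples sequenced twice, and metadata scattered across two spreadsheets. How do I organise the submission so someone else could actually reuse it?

Use one BioProject in SRA, with one BioSample per physical mucus sample and each sequencing of it attached as a separate run. ENA is equally good if your group already uses it.

1. Merge the spreadsheets into a sample table with one unique ID per sample, resolving conflicts and keeping the originals.
2. Complete the MIMARKS host-associated checklist for amplicons, or MIMS for shotgun data. Include coral species, colony ID, date, coordinates, depth, temperature, health, treatment and mucus collection method, with consistent units.
3. Make a second table with one row per FASTQ pair, giving sample ID, library ID, sequencing batch, instrument, primers, filenames and checksums. State whether repeats were the same library resequenced or a fresh preparation.
4. Upload demultiplexed FASTQs without quality filtering or merging. Keep the three runs separate so others can model errors and batch effects, and include blanks, mocks and seawater controls as their own BioSamples.
5. Put both tables, your code, processed results and a README on Zenodo, linked to the BioProject. Flag any samples you excluded and why.

Before uploading, check that every file appears exactly once and maps to a sample. NCBI rejects BioSamples distinguished only by name or description, so add a replicate attribute where needed. You can hold release until publication and request a reviewer link.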